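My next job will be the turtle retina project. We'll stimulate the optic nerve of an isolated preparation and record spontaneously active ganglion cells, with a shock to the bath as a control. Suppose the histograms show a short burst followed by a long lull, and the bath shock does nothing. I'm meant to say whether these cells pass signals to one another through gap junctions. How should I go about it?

The first instinct would be to take the quiet bath control as proof that burst and lull both come through the network. But it only tells me that the stimulus has to reach the nerve. In salamander, early excitation can persist when a gap-junction blocker has removed the later suppression. I don't know whether turtle behaves that way, which is a reason to test the two individually.

I'll choose cells firing above 1 Hz and measure burst and lull against the preshock rate. Then I'll add 100 µM meclofenamic acid and measure both again in those very cells.

Losing just the lull would make coupling alone an unlikely account of the burst. I'd then confirm uncoupling and apply glutamate blockers before describing the burst as intrinsic. Losing both, with antidromic spikes and background firing preserved, would put coupling in play for both. A surviving lull would send me to verify the block another way.

I'll book enough rig time for the paired recordings and write one conclusion per phase.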